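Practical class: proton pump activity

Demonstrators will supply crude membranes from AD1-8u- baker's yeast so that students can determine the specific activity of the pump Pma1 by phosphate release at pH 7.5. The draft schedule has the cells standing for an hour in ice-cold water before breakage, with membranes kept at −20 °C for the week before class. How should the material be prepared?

The water step and the week in the freezer are the trouble. Together they leave Pma1 undetectable at pH 7.5 in crude AD1-8u- membranes, even with 20% glycerol.

1. Break the cells straight after harvest, because starvation alone removes most of the activity.

2. Have students subtract the rate with 40 µM oligomycin plus 400 µM vanadate from the rate with oligomycin alone, because vanadate also blocks other enzymes.

3. Schedule the preparation for the morning of the class and hand it out unfrozen, because freezing causes a large loss of its own.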